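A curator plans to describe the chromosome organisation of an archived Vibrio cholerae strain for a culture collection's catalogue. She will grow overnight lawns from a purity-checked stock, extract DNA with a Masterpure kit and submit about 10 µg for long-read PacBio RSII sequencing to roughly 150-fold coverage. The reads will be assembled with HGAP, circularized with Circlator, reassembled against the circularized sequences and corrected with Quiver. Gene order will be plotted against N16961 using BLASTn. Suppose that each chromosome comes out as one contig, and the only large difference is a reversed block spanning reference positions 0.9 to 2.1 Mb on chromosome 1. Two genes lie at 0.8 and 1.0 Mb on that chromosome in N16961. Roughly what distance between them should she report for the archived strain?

Let's draw chromosome 1 as a circle of about 3.0 Mb and ask whether anything between stock and plot could flip a block. Overnight growth allows recombination, but a new inversion would have to take over most of the lawn, which is very unlikely. The kit's detergent, heat and proteinase K release DNA and disable nucleases, while RNase removes RNA. Salt and alcohol precipitation and tube walls lose some material, and pipetting and vortexing shear it. These steps affect yield and length without changing gene order. Library ligation can join unrelated fragments, but those chimeras are scattered and won't agree on two junctions at 150-fold coverage.

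Now we reach the software. Could HGAP join the wrong flanks of an inverted repeat? It would need near-identical copies at both boundaries, too long for the reads to bridge. Insertion sequences of a kilobase or two, and even ribosomal operons of roughly 5 to 6 kb, should be spanned many times in a normal RSII library at this depth. Unresolved repeats also tend to break contigs, and we have one per chromosome. Circlator closes and rotates the circle and Quiver corrects bases, so neither should reverse an internal megabase. Viewing the existing reads across both junctions is an easy confirmation, but misassembly is unlikely. The block is also centred near 1.5 Mb, around the replication terminus, where real inversions are well tolerated.

So we can take the inversion at face value. The gene at 0.8 Mb lies outside it and stays put. The gene at 1.0 Mb lies 0.1 Mb inside the left boundary and moves to 0.1 Mb inside the right, at 2.0 Mb. She should report a separation of roughly 1.2 Mb, measured the shorter way round, compared with 0.2 Mb in N16961.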